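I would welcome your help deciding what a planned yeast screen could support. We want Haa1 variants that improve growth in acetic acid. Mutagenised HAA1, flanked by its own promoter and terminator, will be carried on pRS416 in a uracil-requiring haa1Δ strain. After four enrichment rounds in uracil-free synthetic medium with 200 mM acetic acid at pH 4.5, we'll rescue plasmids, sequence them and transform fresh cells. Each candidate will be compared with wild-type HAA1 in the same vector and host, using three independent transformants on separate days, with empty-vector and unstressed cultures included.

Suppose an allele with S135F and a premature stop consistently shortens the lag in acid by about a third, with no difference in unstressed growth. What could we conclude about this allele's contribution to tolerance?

Let's begin with what differs in the final comparison. We have rescued the plasmid and put it into fresh cells, so chromosomal adaptations from the enrichment have been left behind. The vector, promoter, terminator and host are matched, and the effect repeats across independent transformants. Normal unstressed growth also argues against a general growth advantage.

Could the plasmid or the uracil requirement manufacture the difference? pRS416 is centromeric, so its copy number is low, though somewhat variable, and extra Haa1 can improve tolerance. But wild-type HAA1 sits on the same vector. We would need the mutant plasmid to hold a consistently higher copy number, enough to cut the lag by a third, and we have little reason to expect that from these coding changes. Weak acids can also hamper nutrient uptake in auxotrophs, but both strains carry URA3 and make their own uracil. These features could alter the size of the benefit in another setting, but they are unlikely to create it.

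Next we should ask which change does the work. S135F and the stop travel together, so either could be responsible, or both could be needed. A premature stop need not mean a dead protein, because Haa1's DNA-binding domain is at the amino terminus and a shortened protein may retain activity or lose a restraining region. Our empty-vector control checks this directly: a simple null should behave like that control rather than outperform wild type.

We can therefore conclude that this allele, taken as a whole, improves acetic acid tolerance relative to wild-type HAA1 in this system, specifically by shortening the lag by about a third at 200 mM and pH 4.5. We cannot yet credit either mutation individually or name the mechanism. Testing S135F alone and the stop alone would separate their contributions, and replacing the chromosomal gene would establish the benefit in a production strain.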